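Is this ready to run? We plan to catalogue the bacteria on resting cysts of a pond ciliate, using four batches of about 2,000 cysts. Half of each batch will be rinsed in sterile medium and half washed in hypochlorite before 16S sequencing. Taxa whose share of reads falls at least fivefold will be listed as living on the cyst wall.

**Best answer:** Your last step turns disappearance after a treatment into an address. That works only if the treatment leaves the interior alone and each organism lives in just one place. Otherwise, insiders can fade along with outsiders. I suspect a ciliate symbiont could end up on your wall list this way, although the evidence is thin and comes from algae.

A bacterium living inside algal cells can drop from about a third of reads to under 5% after hypochlorite. Bleach may damage internal DNA, or it may strip away a plentiful extracellular stage.

Run the sequencing, but add a filtrate sample to compare with the rinsed cysts. For cyst-enriched taxa that bleach depletes, give both percentages and write "closely associated, location unresolved". Assign a location only after taxon-specific fluorescence in situ hybridization, with an antisense control and confocal sections through the cysts.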